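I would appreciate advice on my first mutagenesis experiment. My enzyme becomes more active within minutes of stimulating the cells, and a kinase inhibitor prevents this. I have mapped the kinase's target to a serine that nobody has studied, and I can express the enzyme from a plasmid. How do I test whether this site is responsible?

You need a mutant that lacks the site but behaves normally until you stimulate it. Order two, one with alanine and one with glutamine. People usually stop at alanine because it resembles serine, yet it can disable an enzyme, which then ignores every stimulus. That reportedly happens at Ser-505 of phospholipase D1, where S505Q is the mutant to use because it keeps basal lipase activity. This is only one example, so let your own assay choose.

Begin with resting cells expressing comparable amounts of each protein. Subtract the empty-vector reading from all the others, then divide each mutant's remainder by the wild-type remainder. Commit to a mutant whose ratio is close to one within replicate noise, and discard any near zero. Alanine is perfectly acceptable if it passes. If neither does, this pair cannot settle your question.

Next, assay your chosen mutant beside wild type with and without stimulation, showing absolute values alongside fold changes. If the increase disappears while the kinase still activates and the enzyme's phosphorylation declines, you have good support for your site.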